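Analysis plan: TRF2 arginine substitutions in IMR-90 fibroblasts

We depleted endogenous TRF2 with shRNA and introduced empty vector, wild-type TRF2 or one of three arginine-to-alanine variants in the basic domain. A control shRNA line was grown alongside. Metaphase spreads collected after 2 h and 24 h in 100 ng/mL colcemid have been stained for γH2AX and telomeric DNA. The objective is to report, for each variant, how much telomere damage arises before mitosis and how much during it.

Telomere foci on a spread arise from two sources: damage carried into mitosis and deprotection during arrest. The second normally takes about four hours to begin, so 2 h foci are usually counted as inherited. A single TRF2 substitution can apparently shorten that lag, in which case subtracting 2 h from 24 h would credit mitotic damage to interphase.

We will therefore add untreated interphase nuclei for every line. Each of three biological replicates will comprise 45 nuclei, 15 spreads at 2 h and 30 at 24 h. Depletion must raise nuclear foci, and wild-type rescue must suppress them, before we accept a negative result.

Within each assay and replicate, excess will equal the variant mean minus the wild-type rescue mean.

- An interphase excess will mark the 2 h foci as possibly inherited, at least in part.
- A 2 h excess with normal nuclei will be reported as accelerated mitotic deprotection.
- An excess confined to 24 h will justify the usual subtraction.

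Because unstaged nuclei could hide a brief late-G2 defect, accelerated variants will also receive G2 scoring and shorter arrests.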